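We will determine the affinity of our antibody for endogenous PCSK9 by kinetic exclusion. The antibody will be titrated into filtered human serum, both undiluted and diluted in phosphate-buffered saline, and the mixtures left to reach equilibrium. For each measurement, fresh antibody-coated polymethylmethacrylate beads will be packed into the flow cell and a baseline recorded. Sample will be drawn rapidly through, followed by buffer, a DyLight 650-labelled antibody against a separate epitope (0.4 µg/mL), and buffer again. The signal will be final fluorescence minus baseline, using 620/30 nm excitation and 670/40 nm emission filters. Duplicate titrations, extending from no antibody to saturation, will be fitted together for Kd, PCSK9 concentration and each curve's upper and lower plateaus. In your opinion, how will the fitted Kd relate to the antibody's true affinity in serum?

Let's start with what the detector sees: far-red fluorescence left on the beads after washing. We want this to track free PCSK9, but serum also fluoresces. Most of that emission lies at shorter wavelengths, and the buffer removes unbound serum. If there were no PCSK9 at all, we would see a small, flat signal from residual serum and nonspecifically bound label. Because serum content is constant within each titration, that offset goes into the fitted lower plateau. To shift Kd, it would have to vary with antibody concentration or swamp the specific signal, and neither is likely.

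Could the beads pull PCSK9 out of complexes? Contact lasts roughly under a second, whereas a tight complex survives for minutes or longer, so we sample the free fraction with little disturbance.

We should also consider serum partners such as LDL. If they competed strongly for our epitope, binding would look weaker in undiluted serum than in diluted serum. Nothing here suggests that, and fitting the dilutions separately would reveal it.

We should therefore expect the fitted Kd to match the antibody's effective affinity in serum within experimental error, with no meaningful bias from serum fluorescence.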